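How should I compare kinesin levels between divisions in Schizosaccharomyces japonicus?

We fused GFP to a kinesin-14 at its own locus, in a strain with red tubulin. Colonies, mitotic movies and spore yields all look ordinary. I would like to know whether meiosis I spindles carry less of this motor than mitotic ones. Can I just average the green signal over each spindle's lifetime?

First find out which parts of that lifetime are normal. In S. pombe, a motor fusion can pass all your checks and still act as a partial mutant in meiosis I. Tagged Pkl1, for instance, can give short, lingering metaphase spindles that sprout protrusions in anaphase. Spores still form, and a lifetime average would mix those stages in. This sensitivity is not established for your species, so test it:

1. Image the fusion and its untagged parent in meiosis I and in mitosis on both rich and mating media. That distinguishes nutrition from division type.
2. Collect stacks every minute until the spindles disassemble, allowing three to four hours.
3. Compare length, duration and velocity within assembly, metaphase and anaphase. Also score whatever defects the deletion causes, since length traces can hide them.

Then quantify only where the strains agree. Using sum projections, divide the integrated, background-subtracted GFP line scan by the equivalent tubulin value, so that extra microtubules do not masquerade as motor enrichment. If any stage is abnormal, note that native levels may differ.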